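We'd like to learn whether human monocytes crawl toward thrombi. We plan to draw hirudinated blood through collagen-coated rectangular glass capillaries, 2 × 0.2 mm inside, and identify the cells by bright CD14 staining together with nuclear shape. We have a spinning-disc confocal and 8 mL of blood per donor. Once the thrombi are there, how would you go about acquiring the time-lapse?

Best answer: People will warn you about confusing monocytes with neutrophils, but your marker and nuclear shape together deal with that.

I'd pause over "once the thrombi are there". It supposes that a source is active for as long as it is present. Some sources emit only while they are being fed, so an imaging arrangement that interrupts the feeding leaves cells beside something that no longer attracts them.

Thrombi seem to be like this for neutrophils. Those cells crawl upstream while blood flows and thrombi enlarge, probably following attractants carried downstream. After washout or stopped flow, they slow and lose that orientation. Whether monocytes use the same cue is an open question, but if they do, either shortcut would push you toward a false negative.

I would therefore start from what works for neutrophils, and acquire during unbroken whole-blood perfusion at about 100 s⁻¹. In your capillary that takes 80 µL/min, so allow 2.4 mL plus tubing volume for thirty minutes. Stain in the blood itself, wait ten minutes for thrombi, and record for twenty, redrawing their edges as they expand. Separate crawlers from rollers, then compare their distances to thrombi with those of matched random tracks.

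You have enough blood for a second capillary, washed at ten minutes, which should reveal whether any monocyte response shares the dependence. Track the neutrophils too, since their upstream crawling in the blood-perfused capillary is your evidence that the thrombi were signalling while you filmed.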